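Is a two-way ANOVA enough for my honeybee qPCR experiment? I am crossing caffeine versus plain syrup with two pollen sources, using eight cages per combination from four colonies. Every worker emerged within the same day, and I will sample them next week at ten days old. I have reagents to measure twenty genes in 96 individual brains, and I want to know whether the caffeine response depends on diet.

You need another measurement first. By day 8, some caged workers become forager-like while their agemates remain nurse-like. One cage may have none and another more than half. Hundreds of brain genes differ between these states, so an uneven mix can create or conceal your interaction. Above all, classify bees before choosing the 96.

1. Collect a surplus at random from every cage. From the source colonies, add nurses with pollen-filled guts and returning pollen foragers.
2. Weigh each body and gut. While removing the brain, score the hypopharyngeal glands blind, from 1 (degenerated) to 5 (fully developed).
3. Freeze brains and gutted abdomens separately at −80°C. Do not wash or homogenize the abdomens.
4. Soak each abdomen in hexane for ten minutes, concentrate to about 100 µL, and run GC–MS, spreading treatments evenly across runs.
5. Drop failed extractions, non-hydrocarbons, compounds always below 0.1%, and compounds present in under half the samples of every treatment. Divide each peak area by the total hydrocarbon area.
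6. Apply Ward clustering to Euclidean distances, and let the reference bees identify the clusters.
7. Inspect a Bray–Curtis ordination, and check that forager-like bees average lower weights and gland scores. Keep an intermediate class if one appears.
8. Tabulate states by cage and treatment. Using all randomly collected bees, test for treatment effects on state with a binomial mixed model, with cage nested in colony as random effects.
9. Follow a preset selection rule. Balance states, or use only the commoner one if the other is scarce. If treatment changes state, choose randomly, because matching would remove part of its effect.
10. Fit expression ~ caffeine * pollen + state + batch, with the same random effects. A hypergeometric test checks whether treatment and state genes overlap excessively, although twenty genes give little power.

The benefit of this correction has not been tested directly, so report fits with and without state and see whether your interaction holds.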